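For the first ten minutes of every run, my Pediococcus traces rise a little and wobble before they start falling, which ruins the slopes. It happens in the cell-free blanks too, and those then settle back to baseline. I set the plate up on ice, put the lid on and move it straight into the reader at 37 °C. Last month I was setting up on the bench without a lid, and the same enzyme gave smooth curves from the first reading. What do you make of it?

This is most likely condensation on the lid. A plate and lid chilled on ice fog up in the warm reader, and the droplets scatter light until everything warms and the mist clears. The cell-free blanks show that the effect is not coming from the cells, and its disappearance after ten minutes fits the warming time. The cold underside of the plate can fog too, and cold liquid can release small bubbles as it warms, which gives a similar wobble.

The simplest fix is to return to setting up on the bench and reading without a lid. Keep only the enzyme stock on ice. Better still, warm the plate with the buffer and cells at 37 °C for about ten minutes, then add the enzyme in a small volume, such as 10 to 20 µL in 200 µL, with a multichannel pipette. Shake for five seconds and start reading at once. This also improves the slopes in its own right, because a plate starting from ice has a reaction rate that keeps changing as it warms, with the edge wells ahead of the middle.

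To confirm the cause, run a cold, lidded plate of buffer, eject it after two or three minutes and look at it. You should see mist on the lid or base, or bubbles in the wells. If removing the lid from a cold plate cures it, the lid was responsible. If bubbles persist with warm reagents, let the buffer stand at 37 °C beforehand and dispense only to the first stop.

Evaporation matters little over 30 to 60 minutes. For longer runs, use a prewarmed lid and, if the reader allows, set the upper heater a degree or two above the lower one.

I would repeat any runs where you need initial rates. The fogging varies between wells, so blank subtraction won't reliably remove it, and fitting after ten minutes will underestimate your fastest samples.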